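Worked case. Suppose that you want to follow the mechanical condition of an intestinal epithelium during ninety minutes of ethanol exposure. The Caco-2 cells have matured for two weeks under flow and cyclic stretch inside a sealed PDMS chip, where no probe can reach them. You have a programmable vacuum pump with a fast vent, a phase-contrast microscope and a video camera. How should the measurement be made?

The specimen can be loaded only together with a far stiffer support. In such a pair, the support largely decides how much deformation a load produces. How long recovery takes, however, depends roughly on total damping divided by total stiffness, and the weaker partner may contribute substantially to the first.

Comparing modulus times thickness would thus correctly predict that the cells barely affect static stretch. Concluding that they are mechanically undetectable would throw away a usable signal. Mature epithelium can increase the retardation time, the time constant of recoil, from about 0.7 s to 1.0 s. Tissue damping is the probable cause, though generic monolayer properties predict far less. Because laboratories report mixed results, confirm the difference on a spare chip first.

Check that steady strain is proportional to pressure. Hold about 10% stretch until steady, release abruptly, and record at least five seconds at ten or more frames per second. Convert landmark spacing to strain, fit an exponential plus a resting offset after any instantaneous jump, and inspect the residuals. Repeat throughout the exposure, with untreated chips in parallel. Then image the junctions, trypsinize for about an hour, confirm cell removal and remeasure with the same pneumatics. Report the retardation time against this baseline, taking a decline toward it as evidence of lost integrity when it exceeds the scatter between releases and chips.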